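Virus-like particles and the vesicles purified with them both have membranes from the host cell, so a virologist would expect them to accept a surface dye about equally. In fact, the vesicles can capture almost all of it. Average fluorescence then greatly flatters the labelling of the particles.

Similarly, the mass that polyamine-coated nanotubes lose in hot oxygen overstates their coating, probably because some nanotube carbon burns away as well. Nitrogen content gives a more specific measure. Both problems are resolved by finding a property that distinguishes the target from its companions.

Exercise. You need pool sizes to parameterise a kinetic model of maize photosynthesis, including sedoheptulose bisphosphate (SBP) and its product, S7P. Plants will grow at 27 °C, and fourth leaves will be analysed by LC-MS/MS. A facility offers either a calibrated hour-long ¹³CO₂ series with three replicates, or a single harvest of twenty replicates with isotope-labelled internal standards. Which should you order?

Solution. The model needs the SBP that passes through the cycle, whereas the instrument reports everything in the SBP peak. That peak corresponds to bulk fluorescence or total mass loss, and the cycling pool to the particles or coating. In maize, the target is the minor contributor. Most measured SBP stays unlabelled in ¹³CO₂, being either an inactive pool or a compound with matching analytical behaviour. A model fitted to the total would make SBP turn over several times too slowly. Twenty replicates would repeat that error, and internal standards would not reveal it.

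Order the series, because incorporation of new carbon supplies the specificity that nitrogen gives the chemist. Keep growth light and temperature, supply ¹³CO₂ at ambient concentration, and include unlabelled controls. After correcting for natural abundance, check that S7P labels strongly, and find m₀, the fraction of each compound with no labelled carbon at the plateau. Enter amount × (1 − m₀) in the model. Record the totals too, since this estimate assumes that the active pool labels completely and the remainder not at all.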